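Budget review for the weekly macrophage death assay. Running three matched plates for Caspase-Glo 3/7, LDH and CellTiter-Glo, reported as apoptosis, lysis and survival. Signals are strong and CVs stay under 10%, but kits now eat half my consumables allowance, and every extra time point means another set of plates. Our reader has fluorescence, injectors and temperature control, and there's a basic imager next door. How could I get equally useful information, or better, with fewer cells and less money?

I'd replace the three plates with one live kinetic plate, reading a cheap membrane-impermeant dye continuously and adding a caspase measurement in the same wells. Extra lysis time points then cost nothing, and you use a third of the cells.

1. Seed about 30,000 macrophages per well in a black, clear-bottom 96-well plate. Use phenol red-free medium, with 20 mM HEPES if the reader lacks CO2, and fill the edge wells with PBS.
2. Add 1 to 2 µg/mL PI, take a baseline, inject the stimulus and read from below every five to ten minutes at 37°C. SYTOX Green at about 0.5 µM is brighter if PI is marginal.
3. Include untreated wells, cell-free blanks and wells lysed with 0.1% Triton X-100, and report percent of maximum and time to half-maximum.
4. At the end, add concentrated lysis buffer containing DTT and Ac-DEVD-AMC, for about 5 mM and 25 µM final, and follow the slope at 360/460 nm for an hour. Bulk substrate is far cheaper than Caspase-Glo. Use staurosporine as the positive control. Report either assay as caspase-3/7 activity rather than apoptosis, because pyroptotic macrophages can be positive too.
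5. Just before that lysis, photograph the wells next door and count dye-negative cells of normal shape as survivors. This replaces CellTiter-Glo, whose ATP signal also shifts with macrophage activation.

To call a death apoptotic, use a live caspase-3/7 dye with PI on the imager for selected conditions. It costs more per well, but separates apoptosis followed by lysis (caspase signal before PI) from primary lysis (both together, or PI alone), which your matched plates cannot do cell by cell. The caspase signal in pyroptosis varies between labs, so check yours in wild-type cells given LPS plus nigericin.

Keep LDH where actual rupture is the question, because small dyes also enter through gasdermin pores. It needs only 10 to 25 µL of supernatant from the same wells, and reading in 384-well plates cuts reagent use. Moving the cells to that format, at around 8,000 per well, saves more once the assay is settled.

Run old and new side by side twice with your remaining kits, so you can relate the results to your earlier data.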